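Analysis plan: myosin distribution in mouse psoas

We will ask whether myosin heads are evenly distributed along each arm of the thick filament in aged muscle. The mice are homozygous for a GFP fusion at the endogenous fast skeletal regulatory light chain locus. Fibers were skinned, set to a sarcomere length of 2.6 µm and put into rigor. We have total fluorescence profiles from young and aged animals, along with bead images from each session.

We will use the standard analysis, treating fluorescence as proportional to head density after allowing for blur.

That assumption can fail when labeled light chain is exchanged into rigor fibers, where it tends to enter outside filament overlap and brighten the filament center. Reports of that bias are mixed, and exchanged preparations need their own check. Here, the cells made the tagged protein and assembled it into myosin before dissection. Nothing had to diffuse into a rigor lattice, so no accessibility correction is needed.

1. We will measure the point spread function from the beads.
2. We will subtract background, align profiles on the M-line and average within each animal.
3. We will fit a uniformly labeled filament with a central bare zone, convolved with the point spread function, because blur dims even evenly labeled tips.
4. We will compare fitted lengths and residuals between ages, using the animal as the replicate.

Reproducible departures from this model will be followed up as possible differences in myosin distribution or filament alignment.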